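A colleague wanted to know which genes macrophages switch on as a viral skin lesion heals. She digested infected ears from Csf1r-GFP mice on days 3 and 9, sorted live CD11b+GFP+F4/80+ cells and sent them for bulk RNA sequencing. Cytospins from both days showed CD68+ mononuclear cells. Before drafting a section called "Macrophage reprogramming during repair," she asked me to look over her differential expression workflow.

The sort has no Ly6G gate, and its two dates straddle a possible change in the dominant cell type. Infected mouse skin can accumulate Ly6C+Ly6G+ cells after monocytes arrive. Although probably not monocyte-derived, they can carry Csf1r-GFP, F4/80 and CD68 and look mononuclear, passing every check she made. Her "reprogramming" could therefore be one population replacing another.

She should stain fresh ears from both days for Ly6C and Ly6G, using clone 1A8 because anti-Gr-1 binds both antigens. After gating live CD11b+ singlets lacking CD19, CD90 and NK1.1, she should measure how much of her original sort gate is Ly6G+. Absent signal in separate CX3CR1-GFP mice would argue against a monocyte origin for those cells.

This phenotype is documented in few infections, so her own counts should decide. If Ly6G+ cells are rare on both days, the concern disappears. Otherwise, she should sequence Ly6G− and Ly6G+ fractions separately. For now, her libraries represent "CD11b+GFP+F4/80+ myeloid cells" and cannot establish a change within macrophages.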